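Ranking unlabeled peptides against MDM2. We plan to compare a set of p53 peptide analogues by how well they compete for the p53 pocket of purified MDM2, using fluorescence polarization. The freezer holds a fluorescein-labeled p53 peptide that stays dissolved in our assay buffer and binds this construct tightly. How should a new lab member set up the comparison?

1. Use the labeled p53 peptide as the tracer. Moving the dye to another partner for the same pocket helps when your own labeled peptide is insoluble or binds weakly. This one is soluble and tight, so it reports the interaction with fewer assumptions.
2. Titrate MDM2 into the tracer, because the later fit needs its dissociation constant.
3. Hold MDM2 at half-maximal binding and titrate each analogue, including a nonbinding peptide to reveal nonspecific effects.
4. Fit the falling polarization to a competition model, and rank the analogues by affinity.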